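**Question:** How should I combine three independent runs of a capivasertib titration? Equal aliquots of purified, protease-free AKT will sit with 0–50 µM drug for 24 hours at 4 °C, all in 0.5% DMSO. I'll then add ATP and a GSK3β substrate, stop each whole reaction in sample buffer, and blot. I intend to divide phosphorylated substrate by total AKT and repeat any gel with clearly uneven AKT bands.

**Best answer:** Solvent effects are the usual objection, but your DMSO is the same in every tube. More interesting is that the drug's target also serves as your yardstick. If a treatment depletes the yardstick, treated values come out too high, and averaging runs preserves the error. In cells, a day of high-dose capivasertib can lower total AKT, so your calculation would understate inhibition and your rule would discard good gels.

For that to happen, something must be making or destroying protein. Your tubes have no machinery for either, and each whole reaction goes into sample buffer, so a weak AKT band does indicate a handling fault.

Keep your rule and normalize to total AKT. Express each dose relative to its own run's vehicle, fit each run separately, and report the mean and spread of the three log IC50 values.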